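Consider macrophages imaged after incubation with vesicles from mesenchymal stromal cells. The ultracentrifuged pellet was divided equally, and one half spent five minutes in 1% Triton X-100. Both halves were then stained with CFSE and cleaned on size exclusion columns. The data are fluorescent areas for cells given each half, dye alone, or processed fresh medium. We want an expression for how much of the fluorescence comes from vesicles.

CFSE marks protein, and columns select size. Untreated signal is therefore U = B + V + A, representing background, vesicles, and aggregates. Treated signal is T = B + sV + A′, where s is the surviving fraction and A′ represents aggregates present afterward. Thus U − T = (1 − s)V + A − A′, which equals V if lysis is complete and aggregates are unchanged. Otherwise T can approach U, even with dim dye and medium wells. Which term dominates is unknown. Before subtracting, count particles, measure fluorescence, and examine both eluates by electron microscopy. Bilayers after treatment indicate survival, while fluorescent particles lacking them suggest aggregates.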